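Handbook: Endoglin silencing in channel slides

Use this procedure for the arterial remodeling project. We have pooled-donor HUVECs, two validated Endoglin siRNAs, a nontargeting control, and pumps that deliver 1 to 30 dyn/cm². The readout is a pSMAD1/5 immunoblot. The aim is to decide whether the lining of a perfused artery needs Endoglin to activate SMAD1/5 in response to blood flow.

1. Keep confluent cells, including static controls, in M199 with 20% fetal calf serum, growth supplement and heparin, without starvation. This choice matters most. It supplies roughly 100–3,000 pg/mL BMP9, above the 50 pg/mL that half-activates its receptor, ALK1.
2. Apply 1 or 30 dyn/cm². To protect monolayers before long high-shear runs, ramp through 2.5 for an hour, then 5, 10 and 20 for 30 minutes each.
3. Harvest separate slides at 30 minutes and 24 hours, because adaptation changes the answer. Expect no detectable silencing effect early, but increased pSMAD1/5 later.
4. Starve extra slides for four hours without serum or supplement, then shear for 30 minutes in 0.2% serum. Silencing blunts this response, so using this customary format alone overstates the requirement.
5. Preincubate medium for parallel long runs with 50 ng/mL ALK1-Fc for 30 minutes. Trapping BMP9/10 should remove the excess signal.
6. Compare silenced with control cells within each condition, and claim a requirement only if it holds in 20% serum. These expectations come from cultured HUVECs, so arteries need separate confirmation.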